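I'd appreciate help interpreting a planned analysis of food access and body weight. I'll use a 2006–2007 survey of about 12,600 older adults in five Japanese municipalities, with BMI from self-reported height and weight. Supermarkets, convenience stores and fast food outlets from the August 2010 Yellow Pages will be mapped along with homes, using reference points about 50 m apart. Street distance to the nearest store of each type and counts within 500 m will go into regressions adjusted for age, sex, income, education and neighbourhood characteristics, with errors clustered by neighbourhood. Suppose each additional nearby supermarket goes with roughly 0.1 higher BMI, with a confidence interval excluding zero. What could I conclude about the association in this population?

My first thought is whether the directory puts stores where they really are. Some listings will be stale or give an office address, and some stores will be missing. But supermarkets are large, fixed businesses with good reason to be listed correctly, and scattered errors would generally weaken an association. To create this one, false listings would have to cluster around heavier residents even after adjustment, and I see no reason to expect that. Similarly, reference points 50 m apart shift locations by a few tens of metres, which only affects stores near the edge of a 500 m radius.

Next I notice that the stores were recorded three to four years after BMI. Some will have opened or closed, especially convenience stores. Still, the contrast between a commercial centre with several supermarkets and an area with none usually persists over that interval. Turnover would have to be both substantial and related to residents' earlier BMI to manufacture the slope, so modest blurring seems more likely.

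I also wonder about self-reporting, since older adults often overstate their height and heavier people tend to understate their weight. Those errors can exceed 0.1 BMI units individually, but a shared offset leaves the slope unchanged, and compression of the range slightly flattens it. A spurious result would require reporting bias to shift by about 0.1 per supermarket among people of similar age, sex, income and education, which seems unlikely.

I would conclude that, among these older adults, having more supermarkets within 500 m is associated with slightly higher BMI after adjustment, while stating that 2010 listings stand in for access at the time of the survey. The size is roughly 0.25 kg per supermarket for someone 1.57 m tall, and measurement error may have attenuated it somewhat. That supports a small association in these five municipalities, although it doesn't show that opening a supermarket would make anyone gain weight.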